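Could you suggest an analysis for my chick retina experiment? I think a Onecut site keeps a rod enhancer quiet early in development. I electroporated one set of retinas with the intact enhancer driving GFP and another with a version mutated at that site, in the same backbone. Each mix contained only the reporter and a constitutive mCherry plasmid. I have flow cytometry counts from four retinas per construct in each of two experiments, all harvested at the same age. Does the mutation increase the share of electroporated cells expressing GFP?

Compare the two constructs directly. Extra care is needed when a factor is blocked with a dominant-negative repressor fusion, because the fusion can lift even unrelated enhancers about 2- to 4-fold over the repressor domain alone. A candidate must then outrise an enhancer from an unrelated cell type before its response counts as specific. Your mixes contain only a reporter and a marker, so there is no fusion to cause that rise and no need for that reference.

1. Gate on single mCherry-positive cells, using the same GFP threshold for both constructs.
2. Calculate the percentage of those cells expressing GFP in each retina.
3. Plot the raw percentages, checking that the intact enhancer gives enough positive cells for a stable ratio.
4. Compare log percentages between constructs, with experiment as a block and retina as the replicate.
5. Report the mutant-to-intact fold change and its confidence interval.

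A significant increase seen in both experiments, even a modest one, supports the conclusion that the site restrains this enhancer. Identifying the protein that acts there would take separate evidence.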